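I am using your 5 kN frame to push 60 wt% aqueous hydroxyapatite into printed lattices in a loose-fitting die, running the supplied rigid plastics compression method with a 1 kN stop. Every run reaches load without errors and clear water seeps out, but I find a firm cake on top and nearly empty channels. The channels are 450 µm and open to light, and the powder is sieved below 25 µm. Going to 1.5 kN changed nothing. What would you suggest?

Press much faster first. Rigid plastics methods typically run near 1.3 mm/min, so your die is most likely acting as a filter press. Water has minutes to escape through the loose fit, and the paste stiffens into a cake before it enters even these wide channels. The frame then reaches its load on that cake, so go back to 1 kN or less, below the yield load of a spare lattice.

Copy the method and run at 100 to 200 mm/min straight to the load stop, with a travel limit as protection. Check overshoot on a spare, and lower the trigger before reducing speed. Load two to three times the pore volume of paste. Your paste may need a different speed, so try a few at the same force and choose one where mass gain levels off and a split lattice has a full centre.

If speed is not enough, seal the piston with an O-ring or a syringe plunger tip, and sleeve the lattice snugly with silicone tubing or PTFE tape. Support it on coarse mesh over an outlet, so that the only exit is through the channels. You then want white paste emerging underneath.

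Next, check the paste by pushing it through a syringe with no needle. If it stalls or gives water first, add about 1% ammonium polyacrylate on powder mass to disperse it, and 1 to 2% methylcellulose in the water to slow drainage, if your application allows. If it is simply too stiff, try 50 wt%.

If it still cakes, use repeated vacuum infiltration with a 30 to 40 wt% slurry.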